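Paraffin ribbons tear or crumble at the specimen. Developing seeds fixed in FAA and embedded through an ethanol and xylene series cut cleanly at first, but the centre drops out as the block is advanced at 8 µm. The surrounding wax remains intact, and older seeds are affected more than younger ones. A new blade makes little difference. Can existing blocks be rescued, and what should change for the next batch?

The seed centres are almost certainly under-infiltrated, because maturing coats slow the entry of solvents and wax. Existing blocks can often be rescued. Inspect and prod the exposed centre to choose the treatment:

- If it is hard or chalky, dry storage tissue may be contributing. Soak the face in ice water for 30 to 60 minutes, cut slowly, and repeat as you advance.
- If it is soft or smells of xylene, melt the block, give three wax changes over one to two days at 58 to 60°C, and re-embed. The cut face now lets wax in.
- If it is wet or sunken, go back through xylene to fresh absolute ethanol, then clear and infiltrate again. Poor fixation cannot be repaired.

For the next batch, opening the coat matters most:

- Nick each seed or trim one end, vacuum infiltrate with FAA for 15 to 30 minutes, and fix overnight.
- Allow one to two hours per ethanol step, with three changes of fresh absolute ethanol.
- Introduce xylene and wax gradually, then change the wax twice daily for three to five days, giving older seeds longest.

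Try the rescue on one spare block first. If the oldest seeds still crumble, embed that stage in Technovit 7100 for anatomy, or cryosection with tape support for RNA work.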